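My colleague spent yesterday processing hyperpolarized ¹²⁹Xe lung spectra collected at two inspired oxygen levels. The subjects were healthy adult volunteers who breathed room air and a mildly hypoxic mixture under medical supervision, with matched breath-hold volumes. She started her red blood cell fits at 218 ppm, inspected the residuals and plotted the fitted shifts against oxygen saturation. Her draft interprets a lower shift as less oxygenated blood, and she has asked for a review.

Her interpretation is sound. It would need rethinking in pigs, where added oxygen lowers the red cell shift, apparently even at full arterial saturation, and calibration should use arterial oxygen pressure. These spectra came from people, however. In human blood the shift rises with saturation, and mild hypoxia moves saturation through a range where it is informative. The 218 ppm starting value also suits human lungs. She should keep her fits and her saturation axis, calculate each volunteer's change between conditions, and report the mean difference with its confidence interval.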